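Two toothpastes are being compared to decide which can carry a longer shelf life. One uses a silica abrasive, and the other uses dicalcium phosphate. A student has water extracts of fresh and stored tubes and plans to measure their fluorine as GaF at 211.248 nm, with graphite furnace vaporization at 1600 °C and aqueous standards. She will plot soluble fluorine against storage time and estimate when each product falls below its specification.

Question 1. Why might her shelf lives be wrong?

Answer. One paste releases calcium and phosphate into its extract. At 1600 °C, enough calcium can depress recovery by around 20%, probably through CaF formation, while phosphate increasingly absorbs at the analytical line. That product's curve could shift either way and cross the specification on the wrong date.

Question 2. Which change matters most?

Answer. She should use only the heat that GaF needs. With excess gallium, modifiers and pyrolysis near 500 °C, she should scan 1000–1600 °C and vaporize just beyond the signal maximum, typically at 1300 °C. Calcium interference largely disappears there, although some phosphate bias remains. These magnitudes are only loosely established, so she should test standards with and without both interferents.

Question 3. Which values belong on the plot?

Answer. She should plot standard addition results corrected for dilution. After diluting to about 0.1 mg/L, she adds 0.1 mg/L fluoride to a matching portion and uses integrated absorbances in c = c_added × (A_sample − A_blank)/(A_spiked − A_sample). Lingering phosphate structure requires further dilution before she fits either curve, since addition cannot subtract overlapping absorption.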